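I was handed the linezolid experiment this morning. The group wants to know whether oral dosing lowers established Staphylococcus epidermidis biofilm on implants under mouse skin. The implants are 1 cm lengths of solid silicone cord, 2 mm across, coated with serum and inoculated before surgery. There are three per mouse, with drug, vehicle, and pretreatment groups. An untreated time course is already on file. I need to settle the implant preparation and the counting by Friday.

The cord is solid, so all the biofilm will grow on the outside. That matters because little silicone cylinders under the skin would normally make me worry about drug access. When they are hollow, nothing flows through them, tissue and immune cells stop up the channel, and sheltered bacteria can keep counts high despite an active antibiotic. With tubing, I would split the pieces before inoculation and put the open side down.

Here there is no channel to block. The colonized surface already lies against tissue, and splitting would uncover nothing but clean silicone. I will implant the lengths whole, as planned.

I will plate a few spares to check that adhesion is even, place the pieces without overlap, and start dosing at the plateau shown in our time course. After retrieval I will sonicate, plate, and average the log10 counts within each mouse. Subtracting the linezolid group mean from the vehicle group mean gives my log reduction, and the pretreatment group will show whether any difference reflects killing. The protocol can go ahead.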